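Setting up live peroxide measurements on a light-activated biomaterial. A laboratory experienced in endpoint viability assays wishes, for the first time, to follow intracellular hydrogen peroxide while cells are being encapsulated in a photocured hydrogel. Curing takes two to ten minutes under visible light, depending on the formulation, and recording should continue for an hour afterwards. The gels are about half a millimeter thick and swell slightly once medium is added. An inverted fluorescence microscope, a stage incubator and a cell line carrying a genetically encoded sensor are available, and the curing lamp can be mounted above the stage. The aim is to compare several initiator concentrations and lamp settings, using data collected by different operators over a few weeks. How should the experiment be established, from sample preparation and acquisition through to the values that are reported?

First establish that you can separate peroxide responses from the lamp's direct effects on the sensor, then fix one protocol for everyone. Minutes of blue light can bleach even red sensors like HyPerRed, so fluorescence may fall while peroxide rises.

1. Cast gels with 0.5 mm spacers on glass-bottom dishes, methacrylate-silanized if the chemistry suits, to limit drift. Standardize cell density and time in initiator. Use medium without phenol red or pyruvate, which scavenges peroxide.
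2. Measure irradiance at the sample each session, check heating and humidify during curing.
3. Image at 10x or 20x, about 100 µm above the glass, with short stacks to follow swelling. For HyPer7, excite at 405 and 488 nm and collect near 520 nm.
4. Record five minutes of baseline, every 30 seconds during curing, then every minute. Pause the lamp briefly and identically for each acquisition, and add warm medium at a fixed time. If pauses alter gelation, cure continuously and image immediately afterwards.
5. Include lamp-only, initiator-only and sensor-free controls, plus gels with the matching peroxide-insensitive sensor (C199S for HyPerRed) at every lamp setting and initiator concentration, since bleaching and pH effects can vary with both.
6. Finish with about 1 mM peroxide and wait for a plateau to check for saturation during curing.
7. Calculate background-subtracted ratios relative to baseline. For single-channel sensors, divide each cell's baseline-normalized intensity by the insensitive control's normalized mean for the same condition and time, which assumes both bleach alike. Report peak, area under the curve and final value, alongside uncorrected traces, light dose and viability. Use gels as replicates across at least three days, with a shared reference condition each session.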